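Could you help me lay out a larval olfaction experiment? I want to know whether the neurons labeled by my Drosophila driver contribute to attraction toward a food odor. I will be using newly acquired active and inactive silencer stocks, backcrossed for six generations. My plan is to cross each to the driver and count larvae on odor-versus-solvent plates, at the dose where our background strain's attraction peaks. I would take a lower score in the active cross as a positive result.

Comparing those two crosses is the standard design, but it leaves you blind to any deficit that the active stock has without a driver. Genetic controls can show reduced attraction despite backcrossing, even at the background strain's best dose. This is known for melanogaster larvae at 1% propionic acid with UAS-TNT on w1118. The active strain may be responsible, although remaining background differences or batch variation could be too. With new stocks, check before committing.

1. Make four genotypes on your common background: your two crosses, plus each silencer without the driver.

2. Budget about 20 plates per genotype, with 50 foraging third instars on each. Give them five minutes at 90–100 hours after egg laying, or ten minutes if you use early third instars.

3. Count larvae in the odor zone (O) and solvent zone (S), and compute preference as (O − S)/(O + S).

4. Begin by testing the background strain and all three controls together. If they match, your dose is fine. If any is weak, your best bet is to go higher and select the lowest dose that clearly attracts all three. For propionic acid, going from 1% to 5% is workable, though not necessarily ideal.

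5. Hold that dose constant, run the four genotypes side by side, and analyze the plate scores by ANOVA with post-hoc tests.

6. Make sure that a different driver with the active silencer leaves attraction intact. If possible, back up the finding with a second tool, such as a receptor mutant.

7. State the dose in your conclusion, since pathways may change with concentration. Larvae without the odorant receptor coreceptor, for example, ignore 5% propionic acid yet retain some attraction at 1%.

Call the result positive only when the silenced larvae are significantly less attracted than both the driverless active line and the driver with inactive silencer.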